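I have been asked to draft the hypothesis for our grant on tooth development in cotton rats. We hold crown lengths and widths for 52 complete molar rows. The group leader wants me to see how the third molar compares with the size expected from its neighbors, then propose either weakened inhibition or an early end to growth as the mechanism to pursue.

I should test both length and area before choosing any mechanism. A narrow third molar can exceed the inhibitory cascade prediction in length yet fall short in area, and neither measure is known to be better. On the same rows, I will compute D = (M3 − 2M2 + M1)/M1 using length, then length times width, and bootstrap 95% intervals for both means. The draft will state each direction. Only if both intervals lie on one side of zero will I build on "enlarged" or "reduced." Otherwise, I will examine width ratios for shape differences first.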